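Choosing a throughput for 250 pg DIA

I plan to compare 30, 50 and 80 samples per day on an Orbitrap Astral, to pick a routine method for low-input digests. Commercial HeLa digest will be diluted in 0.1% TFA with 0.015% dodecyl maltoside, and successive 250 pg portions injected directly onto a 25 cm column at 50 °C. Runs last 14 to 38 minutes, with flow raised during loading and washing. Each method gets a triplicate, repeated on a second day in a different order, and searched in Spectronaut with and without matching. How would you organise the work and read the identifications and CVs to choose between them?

My first thought is carryover, since the fastest method leaves little time for washing. But every injection is the same digest at the same tiny load. Even a rough 1% residue adds only 2.5 pg of the same peptides, far below likely CVs of around 10–20%. It would need to be many times larger, and differ between methods, to alter the ranking. A blank after each block should confirm that.

Matching matters more, because searching everything together would let long runs lend identifications to short ones. I would therefore search each method separately with identical settings.

I would condition the column, use one chilled dilution per day, and run each triplicate as a block after an equilibration injection, changing the order on day two as planned. Unmatched precursor and protein counts would measure depth, and matched results would show routine completeness. I would compare CVs on shared proteins without imputation, since deeper methods add noisier ones, and check for roughly five or more points per peak.

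The design should give a fair choice. I would pick the fastest method that, on both days, keeps within about 10% of the best count of proteins quantified with CVs below 20%. I expect diminishing returns from longer runs, making 50 per day a plausible compromise.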